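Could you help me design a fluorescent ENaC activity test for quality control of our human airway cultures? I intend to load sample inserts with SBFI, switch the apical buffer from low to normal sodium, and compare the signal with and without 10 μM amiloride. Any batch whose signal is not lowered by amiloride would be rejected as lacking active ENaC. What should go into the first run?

First find out what amiloride does to the reading when there is no sodium step. A blocker can fail to lower a signal that depends on its target. In HGT-1 gastric cells, silencing TRPM5 removes most of caffeine's SBFI response, yet the TRPM5 blocker TPPO at 500 μM raises the signal unaided and about doubles it alongside caffeine. Amiloride on airway cells may behave perfectly well, but your rejection rule depends on that.

1. On inserts from one batch, run matched solvent, the sodium step, amiloride alone, and amiloride plus the step.
2. Cover 10, 3 and 1 μM in that same run.
3. Read each concentration on inserts without SBFI to detect any optical contribution.
4. Look for a concentration that should still inhibit ENaC while leaving resting signal and background where they were.
5. There, compare amiloride plus step minus amiloride alone with step minus solvent. A smaller response supports ENaC activity.

Pilot the quality test at that concentration. If all three disturb the reading, release batches on amiloride-sensitive short-circuit current instead.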